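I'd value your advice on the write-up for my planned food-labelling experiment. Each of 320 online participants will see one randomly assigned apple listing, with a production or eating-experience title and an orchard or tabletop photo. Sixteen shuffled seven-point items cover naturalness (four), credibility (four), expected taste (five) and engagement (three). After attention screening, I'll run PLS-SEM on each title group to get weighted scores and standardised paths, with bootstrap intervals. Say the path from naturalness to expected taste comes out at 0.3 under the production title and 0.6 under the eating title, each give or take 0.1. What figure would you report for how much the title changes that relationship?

Fitting each title group separately allows the item weights to differ, so the two paths could describe slightly different scores. However, four or five positively correlated items produce almost the same composite under any reasonable weights. Creating a gap of 0.3 would require items to behave very differently between groups, which is unlikely for identical questions about similar apple listings. A compositional invariance check, or a rerun with common weights, can confirm this.

Standardisation also makes each path depend on its group's spread, and a production title might compress naturalness ratings. In a simple one-predictor model with equal raw slopes and residual variance, moving from 0.3 to 0.6 would require a naturalness standard deviation about 2.4 times larger. A wording change is unlikely to do that without an obvious ceiling effect.

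The figure to report is a difference of 0.3 in the standardised path, stronger under the eating title. Because the groups are independent, the uncertainties combine in quadrature to about 0.14. If the stated margins are 95% intervals, this gives roughly 0.16 to 0.44; if they are standard errors, it gives roughly 0.02 to 0.58. The final interval should come from bootstrapping the difference directly.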